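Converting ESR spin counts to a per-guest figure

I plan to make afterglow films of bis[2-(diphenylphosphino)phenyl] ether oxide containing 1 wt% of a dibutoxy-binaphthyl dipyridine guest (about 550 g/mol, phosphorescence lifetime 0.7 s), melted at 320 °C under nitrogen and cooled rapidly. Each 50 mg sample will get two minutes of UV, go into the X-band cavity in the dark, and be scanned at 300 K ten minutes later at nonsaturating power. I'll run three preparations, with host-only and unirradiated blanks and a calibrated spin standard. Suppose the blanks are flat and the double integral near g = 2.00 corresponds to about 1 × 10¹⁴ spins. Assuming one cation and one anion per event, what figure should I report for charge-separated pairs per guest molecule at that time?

The guest phosphoresces, so UV light populates a triplet state, and triplets are ESR-active too. Could they contribute to the count? The ten-minute dark wait is about 860 lifetimes of 0.7 s, so none of the original triplets survive. Any formed later by slow charge recombination last only about a second, leaving a negligible population beside charges stored for many minutes. Their signal would also be spread widely by zero-field splitting. With flat blanks, the signal near g = 2.00 can be assigned to photogenerated radicals.

A 50 mg sample at 1 wt% contains 0.5 mg of guest. Dividing by 550 g/mol gives 9.1 × 10⁻⁷ mol, or 5.5 × 10¹⁷ molecules. At two spins per pair, 1 × 10¹⁴ spins corresponds to 5 × 10¹³ pairs.

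Report **about 9 × 10⁻⁵ charge-separated pairs per guest molecule**, or roughly 0.01% (one pair per 11,000 guests), ten minutes after irradiation at 300 K. Give the spread across your three preparations and the spin standard's calibration uncertainty alongside it.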